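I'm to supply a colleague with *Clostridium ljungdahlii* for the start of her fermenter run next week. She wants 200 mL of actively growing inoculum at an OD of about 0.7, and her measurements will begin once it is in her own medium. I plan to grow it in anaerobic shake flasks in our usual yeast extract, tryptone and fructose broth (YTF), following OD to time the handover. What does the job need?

The thing I remember about this organism in YTF is that the broth provides too little iron for a full-speed batch. The metabolic rate levels off with fructose left, and finishing takes about twice as long as it does with enough iron. That matters when someone wants to report batch time or growth as the organism's capability.

Here I only have to deliver growing cells at OD 0.7. Plain YTF is adequate for an inoculum up to about OD 1, and nobody will use my flask's completion time or final density. The usual recipe will do.

My steps are these:

1. I'll prepare sterile, oxygen-free YTF with the normal 5 g/L fructose, making enough for a starter, the 200 mL she needs, samples and a backup flask. I'll keep a little uninoculated broth as a blank.
2. I'll revive our stock in a small anaerobic starter at 37°C, leaving spare time for a slow recovery.
3. Once the starter is growing well, I'll transfer it to the main flask under nitrogen. The backup will get a smaller inoculum, so it should be ready later if her setup is delayed.
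4. I'll shake both at 37°C and read OD at intervals, diluting any sample that exceeds the photometer's linear range. Successive readings will show that the cells are still growing and let me estimate the handover time.
5. As the main flask approaches the target, I'll check a drop under the microscope for obvious contamination and let her know.
6. I'll record the medium, ingredient lots, culture age and final OD for her run sheet.

There is no reason to wait for the fructose to run out, since she wants active cells. I'll make plain YTF and transfer the 200 mL anaerobically when it reaches about 0.7.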